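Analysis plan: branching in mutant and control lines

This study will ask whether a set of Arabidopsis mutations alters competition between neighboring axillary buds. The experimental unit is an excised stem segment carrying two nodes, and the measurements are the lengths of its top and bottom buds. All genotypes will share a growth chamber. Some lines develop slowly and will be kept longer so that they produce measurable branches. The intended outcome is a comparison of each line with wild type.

Growth order will be established before final lengths are interpreted. If a dominant branch arrests and its suppressed partner catches up, strong competition can leave two nearly equal branches.

1. Both buds will be measured daily for 10–12 days, or about 19 in slow lines. The extension will not be assumed to match stages, because activation time and growth duration can vary independently.

2. A bud will count as active once it exceeds about 2.5 mm/day. We will confirm that this cutoff separates slow from rapid growth in our curves and report the percentage of explants with an active bud.

3. For those explants only, the relative growth index (RGI) will be calculated as longer length divided by combined length.

4. The decisive analysis will be a plot of top against bottom length for every explant, with successive days joined. Paths will be classed as simultaneous (diagonal), dominant (along an axis), or sequential (along an axis, then turning sharply toward the diagonal). Class frequencies will be compared between genotypes. Length-versus-time curves will establish whether the second bud began only as the first slowed.

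5. The longest bud's maximum growth rate and lag, meaning days before activation, will be reported separately. Late activation alone will not count as strong competition.

6. For sequential explants, RGI will be plotted over time, with a rise and fall indicating catch-up. RGI before the leader stops will be supplementary, since it is not a validated correction.

7. One-node explants grown alongside will show whether delay or early arrest also occurs without a competitor.

These checks will include fast lines, which can hand over within ten days. Sequential growth is known in lines combining constitutive strigolactone signaling with other genetic changes, but its wider frequency and the cause of arrest are unknown.

Endpoint RGI will be used normally where no handover appears. Low values lacking a time course will be considered ambiguous, and the assay repeated.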